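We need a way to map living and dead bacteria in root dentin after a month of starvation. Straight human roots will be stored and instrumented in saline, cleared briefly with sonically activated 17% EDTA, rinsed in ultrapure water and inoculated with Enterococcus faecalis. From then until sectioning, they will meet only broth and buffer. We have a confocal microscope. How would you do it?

Mapping means staining cells inside a porous solid, so I first ask whether the solid will compete for the stain. Extensive surfaces often capture dissolved molecules. Cellulose fibres, for example, can make an enzyme seem sluggish, probably because it sticks to them.

Dentin's version of this problem follows exposure to sodium hypochlorite, which degrades collagen, with EDTA worsening the erosion. The damaged matrix probably traps dye, and can glow red without any bacteria, most strongly near the canal, so that death is overestimated.

Your roots never meet hypochlorite between storage and sectioning, so that damage is absent. Use ordinary SYTO 9/propidium iodide staining with your usual infected and uninfected controls. Image coronal, middle and apical sections at fixed settings, and score green cells in the tubules as intact and red ones as membrane-damaged.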